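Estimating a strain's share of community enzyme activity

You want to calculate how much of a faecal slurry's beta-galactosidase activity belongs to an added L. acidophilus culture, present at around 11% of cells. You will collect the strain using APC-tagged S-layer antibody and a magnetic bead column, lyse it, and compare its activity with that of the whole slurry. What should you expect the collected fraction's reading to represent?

Give the washed, bead-bound cells 15 minutes in 0.25% (w/v) trypsin-EDTA at 37 °C before they enter the column. Standard washing leaves other species behind even when the antibody is highly selective, so their enzymes can inflate your strain's share.

Treated targets still fluoresce and are retained. Expect a cleaner fraction whose reading nevertheless comes from a mixture, even if cytometry looks excellent. Check its composition by plating and 16S sequencing, and if other likely enzyme producers remain, report the value as the activity of an enriched fraction.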